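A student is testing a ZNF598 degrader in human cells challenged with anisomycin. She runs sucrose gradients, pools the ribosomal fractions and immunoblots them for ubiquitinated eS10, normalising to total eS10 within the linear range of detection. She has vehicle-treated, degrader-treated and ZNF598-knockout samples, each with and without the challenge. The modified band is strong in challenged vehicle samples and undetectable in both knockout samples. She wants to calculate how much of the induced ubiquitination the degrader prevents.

Any induced signal can be written as Δ = B + aS. Here Δ is the challenged value minus the unstressed value, B arises without ZNF598, S is the full ZNF598-dependent response, and a is the fraction of that response remaining.

Vehicle gives B + S, so the ordinary calculation yields

1 − Δdegrader/Δvehicle = (1 − a) × S/(B + S).

This equals the true inhibition, 1 − a, only when B is negligible. Anisomycin-induced halfmers fail that condition because they persist in knockout cells. If B equals S, complete inhibition reads as one half. That is why absorbance profiles are scored by the shift from polysomes into 60S and 80S, with the knockout as reference.

The student's band, however, is undetectable in the knockout. B is therefore effectively zero, S/(B + S) is one, and the ordinary calculation holds.

She should subtract each matched unstressed value, calculate 100 × (1 − Δdegrader/Δvehicle) for each biological replicate, and report the mean and spread as inhibition of eS10 ubiquitination.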